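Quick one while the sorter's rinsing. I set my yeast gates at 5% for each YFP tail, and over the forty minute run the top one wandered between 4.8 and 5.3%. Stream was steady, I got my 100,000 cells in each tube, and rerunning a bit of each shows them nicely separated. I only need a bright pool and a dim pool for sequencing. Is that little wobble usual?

Yes, that's entirely usual, and your sort sounds good. A gate on the tail of a distribution turns tiny shifts in signal into visible changes in percentage, and counting noise adds to that. If the display shows the last 10,000 events, for example, chance alone will move a 5% gate between about 4.6 and 5.4%. The rerun is the check that matters, and yours shows you have the bright and dim pools you need.

Carry on with these tubes:

- If you have unsorted cells left, save some and process them alongside, since they give you the starting frequencies to compare each tail with.
- If you're growing the pools for DNA, put each into about 5 ml of medium and harvest at similar densities, usually after about a day at 30 degrees. Freeze a little in 15% glycerol so you won't have to sort again.
- If you're extracting directly, 100,000 cells hold only a nanogram or two of DNA, so use a low-input prep. The pellet will be nearly invisible, so mark where it should sit and leave a little liquid behind.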